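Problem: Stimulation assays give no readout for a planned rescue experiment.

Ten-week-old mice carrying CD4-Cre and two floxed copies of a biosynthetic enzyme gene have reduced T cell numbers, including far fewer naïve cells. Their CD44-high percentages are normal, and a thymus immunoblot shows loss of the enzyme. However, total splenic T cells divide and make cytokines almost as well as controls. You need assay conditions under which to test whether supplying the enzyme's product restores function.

Likely cause: The responding cells may still have the enzyme. When deletion handicaps T cells, rare cells that escaped Cre can refill the CD44-high compartment in both lineages. Young age, normal percentages, and a clean thymus blot do not exclude this. Adjusting the stimulus would only optimize the response of undeleted cells.

Check:

1. Separate CD4 and CD8 cells into naïve, CD62L−CD44+, and CD62L+CD44+ fractions. Include older mice if available.
2. Test each fraction's DNA by PCR for the floxed and deleted alleles.
3. Quantify mixed fractions by qPCR. ΔCt is the floxed exon's Ct minus that of an unaffected locus, and ΔΔCt subtracts the same value for Cre-negative floxed cells. Then r = 2^(−ΔΔCt), and between r and min(2r, 1) of the cells have an intact copy.

Remedy: Run the rescue on a subset from young mice in which you have confirmed deletion, alongside the matching control subset. Remove undeleted cells from your mutant counts. If the CD44-high fractions retain the gene, their normal responses are no evidence that memory cells can do without the enzyme.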